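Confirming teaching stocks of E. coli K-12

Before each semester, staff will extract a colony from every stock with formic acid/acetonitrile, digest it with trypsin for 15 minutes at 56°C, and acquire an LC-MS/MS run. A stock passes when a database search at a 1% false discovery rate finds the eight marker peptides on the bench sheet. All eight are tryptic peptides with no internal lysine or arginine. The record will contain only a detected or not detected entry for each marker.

1. Read the marker list before choosing settings, because it defines what the search must cover. Fast, heated digests of Gram-negative extracts leave many peptides with three to five missed cleavages, and a broad inventory should therefore start with a limit of five. Here, every peptide of interest has zero.

2. Leave the missed-cleavage limit at the usual two. All eight markers are already eligible for scoring, so a higher value cannot restore an excluded target. It would admit longer peptides that have no place in this record, and comparing several limits is unnecessary.

3. Verify that the markers are in the database and within the mass, length and charge ranges, since the software can report only what it considers.

4. Draw no conclusion about overall digestion from this output. The sample may hold many partly cut peptides that the search cannot display, but the pass criterion does not count them.

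5. Run the routine search at two with the 1% filter, enter each marker's result, and pass the stocks that show all eight.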